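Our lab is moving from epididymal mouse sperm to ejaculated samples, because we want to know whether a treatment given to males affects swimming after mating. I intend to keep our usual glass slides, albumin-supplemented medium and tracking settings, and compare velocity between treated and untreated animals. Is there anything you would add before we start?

Your first job is to find a surface these samples will not cling to. Albumin is enough for epididymal sperm, but about three in four newly ejaculated cells still catch on glass by the head. A treatment that alters this adhesion would seem to alter velocity.

Dry a layer of 0.5–1% agarose onto slide and coverslip, then rewet it with medium. Success is not guaranteed, so check it alongside plain glass using the same fresh ejaculate. Compare treatments only once attachment is down to around 10% or lower and flagellar movement is intact.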